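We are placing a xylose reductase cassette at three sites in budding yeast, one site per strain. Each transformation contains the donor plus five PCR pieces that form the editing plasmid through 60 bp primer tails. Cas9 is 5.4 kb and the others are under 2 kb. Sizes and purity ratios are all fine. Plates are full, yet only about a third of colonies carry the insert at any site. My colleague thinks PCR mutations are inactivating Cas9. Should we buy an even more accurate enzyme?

Choose the enzyme by whether it delivers complete ends. A proofreading polymerase is unlikely to inactivate Cas9 by mutation in two thirds of molecules. It can, however, yield a long product with incomplete overlaps, and neither a gel nor absorbance will reveal 60 bp missing from 5.4 kb. Yeast can join up the marker and origin regardless, producing colonies that never cut their genome.

I would proceed in this order.

1. Design a pair of roughly 20-nucleotide primers for each piece, placed at the outer edges of its overlaps. Do not substitute the long primers, which would write the lost bases back in.
2. Run PCR on each purified, diluted piece. Add a reaction without template and, if you can get one, a reaction on correctly assembled plasmid.
3. Treat a blank fragment lane beside a working plasmid control as a sign of truncation. If both lanes are blank, the test itself needs attention. A product tells you that some intact molecules exist, but not how many.
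4. Amplify failing pieces afresh from their original templates with another polymerase, starting with PrimeSTAR GXL, and repeat the test. Accept the higher stated error rate. Try this before padding the primers or splitting Cas9, and keep your present enzyme for whatever works.
5. Use about 50 fmol of each passing piece and 500–1000 ng of each donor fragment per transformation.
6. Score edited colonies over total colonies at each site. Even a good preparation may leave a fifth to a half unedited.
7. In unedited colonies, amplify across all five junctions. Repeated absence of the two flanking one piece tells you which to remake.
8. Sequence any plasmid destined for reuse.

The supporting evidence is slim and the mechanism is unknown, so include your old Cas9 preparation once to see whether the change helps.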